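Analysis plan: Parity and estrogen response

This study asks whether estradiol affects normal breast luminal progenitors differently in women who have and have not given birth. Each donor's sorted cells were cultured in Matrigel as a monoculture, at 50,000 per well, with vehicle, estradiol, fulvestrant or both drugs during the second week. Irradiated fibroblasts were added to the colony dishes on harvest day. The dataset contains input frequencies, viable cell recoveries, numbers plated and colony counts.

We will use the standard comparison with each donor's own vehicle wells. That comparison understates estradiol's action when fibroblasts are present during treatment, because they increase progenitor frequency without added hormone. Here treatment took place in dense monoculture, so no adjustment is warranted.

Frequency will be colonies divided by epithelial cells plated. We will calculate each donor's log ratio of estradiol to vehicle frequency and compare these values between parity groups, reporting a confidence interval. Absolute expansion will be calculated separately as (final frequency × cells recovered) / (input frequency × cells seeded).

Support for an estradiol gain is limited and inconsistent across labs. We will therefore verify that vehicle stays close to input and that fulvestrant removes any increase.

Signaling will be assessed from PGR, GREB1, H19 and ESR1 jointly in companion gels at 24 hours, supplemented by samples from the seventh treatment day where available. We expect PGR induction in most cultures, but its absence, even alongside flat TFF1, will not by itself exclude a donor.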